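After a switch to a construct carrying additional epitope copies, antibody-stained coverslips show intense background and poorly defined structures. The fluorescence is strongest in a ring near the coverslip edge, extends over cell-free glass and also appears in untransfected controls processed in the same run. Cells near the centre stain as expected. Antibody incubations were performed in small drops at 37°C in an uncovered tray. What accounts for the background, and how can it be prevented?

The antibody drops almost certainly dried at their edges. Small drops evaporate quickly in an uncovered tray at 37°C, concentrating the antibody and depositing it in a ring that washes off poorly. The extra epitope copies cannot explain signal on bare glass or in untransfected controls, and the normal staining at the centre suggests that the construct and antibodies are working.

Repeat the staining in a closed, humid box lined with wet paper towel and protected from light. Place each coverslip cell side down on a drop on Parafilm, using about 30 to 50 µl for a 12 or 13 mm coverslip, or 100 µl for a 22 mm square. Incubate with primary antibody for an hour at room temperature or overnight at 4°C, then with secondary for 45 to 60 minutes at room temperature. If 37°C is necessary, prewarm the humid box and keep it sealed.

Wash three times for five minutes in PBS after each antibody. Move coverslips one at a time, because they can also dry while waiting between solutions. Pipetting a little PBS under the edge floats them off the Parafilm without scraping the cells.

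Keep the antibody dilutions unchanged for this run, and include untransfected and secondary-only controls. Loss of the ring confirms the cause. If it persists, check that the liquid covers the whole coverslip throughout, or stain submerged in about 250 µl in a covered 24-well plate. Any remaining speckles suggest antibody aggregates, which can be removed by spinning for ten minutes at top speed in a microfuge. An even haze calls for a lower antibody concentration and 30 to 60 minutes of blocking in 3% BSA.

The existing coverslips are unlikely to wash clean. Their centres can give a preliminary view of localisation, but use freshly stained samples for intensity measurements, since evaporation will have changed the antibody concentration across the drop.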